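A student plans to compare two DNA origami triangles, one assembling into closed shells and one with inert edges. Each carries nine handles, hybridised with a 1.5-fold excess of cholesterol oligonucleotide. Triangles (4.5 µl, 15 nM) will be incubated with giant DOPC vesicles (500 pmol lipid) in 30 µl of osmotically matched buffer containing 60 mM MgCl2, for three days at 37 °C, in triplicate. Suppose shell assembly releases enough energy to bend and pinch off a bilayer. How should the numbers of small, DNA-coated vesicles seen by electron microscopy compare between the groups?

Let's start by counting what is in the tube. We have about 68 fmol of triangles, or 4 × 10¹⁰, and about 0.9 pmol of cholesterol oligonucleotide. If the vesicles are unilamellar, 500 pmol of lipid gives roughly 10¹⁴ nm² of bilayer. Assuming triangle edges near 50 nm, we could cover about half of it, so binding space is adequate and bound triangles should meet often over three days.

Could the anchors cause budding on their own by expanding the outer leaflet? Even if they all insert, we add under 0.4 mol% to its 250 pmol of lipid, expanding it by roughly 0.2%. A bud of 30 nm radius needs its outer leaflet to be roughly 15% larger than its inner one. Even with the anchors gathered beneath a triangle, nine cholesterols add only about 0.3% to that patch. They might encourage occasional tubes or buds, but they fall far short of driving widespread budding at this size, and the inert triangles carry the same load.

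Next we ask what runs out. At, say, twenty triangles per shell, we could make at most 2 × 10⁹ shells, using roughly a fifth of the membrane. Osmotically matched vesicles have limited spare area, so rising tension may stop budding before the triangles are exhausted. Some triangles may also close into empty shells in solution. Both effects lower the yield, but even 1% of the maximum is twenty million coated vesicles, and neither gives inert triangles a way to catch up.

We should therefore expect substantially more small, DNA-coated vesicles with the assembling triangles, with fairly uniform sizes set by the shell. The inert group should show mostly triangles on large membranes, plus a low background of irregularly coated small vesicles already present or formed during grid preparation.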